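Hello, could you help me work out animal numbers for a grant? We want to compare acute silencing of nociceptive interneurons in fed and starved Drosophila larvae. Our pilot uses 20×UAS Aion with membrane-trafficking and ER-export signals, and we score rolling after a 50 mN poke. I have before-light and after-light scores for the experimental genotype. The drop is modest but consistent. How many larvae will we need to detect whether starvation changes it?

The usual first move is to put the pilot's effect size into a power calculation. Hold off, because your line may be shrinking that effect. Trafficking-enhanced Aion needs less expression than its parent, and 20×UAS can reduce rolling before illumination. More larvae would only measure an impaired circuit more precisely.

First, test dark-reared, retinal-fed animals without blue light against parental and no-retinal controls, both fed and starved. Your consistent drop cannot replace this, since impaired lines still respond to light. The evidence for the defect is narrow, so measure it yourself.

If the baseline is low, rule out stray light and budget for a 5×UAS line, using pUAST-attB at attP2 without Syn21. That is usually the better starting strength. Go higher only if a normal baseline comes with inadequate silencing.

Next, repeat the pilot with 460 nm at 0.08 mW/cm² for 30 seconds. In separate animals, confirm duration and recovery under 595 nm at 7 mW/cm².

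Finally, use the validated line's rolling rates to power the interaction between light and feeding.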